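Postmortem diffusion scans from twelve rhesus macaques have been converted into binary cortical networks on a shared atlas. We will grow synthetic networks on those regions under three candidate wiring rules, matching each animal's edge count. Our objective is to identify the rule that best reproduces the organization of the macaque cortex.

Rules will be judged on long-edge recovery (the proportion of real long edges reproduced) and degree rank correlation, alongside max(KS), the largest distributional gap in degree, clustering, betweenness or length. In humans, max(KS) mainly reflects short edges, although long edges matter more for hub placement, so alone it could favour the wrong rule.

That pattern is unverified in macaques, and human length cutoffs will need rescaling. We will therefore move edges to length-matched empty positions in shortest-first, longest-first and random order, averaging 30 runs and tracking both the score and degree correlation.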